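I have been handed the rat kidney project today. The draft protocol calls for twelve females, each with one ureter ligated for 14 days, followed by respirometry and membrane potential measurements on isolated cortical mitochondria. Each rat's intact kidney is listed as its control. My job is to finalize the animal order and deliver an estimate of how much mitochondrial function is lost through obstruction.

The order depends on whether that intact kidney stays normal. It will filter more and receive the same circulating signals as the injured one. In male mice, its mitochondria can be substantially impaired by day 14. That evidence is limited and may not carry over to female rats, so I have to check. If both sides decline, subtracting one from the other removes the shared loss, and I could mistake two affected kidneys for two healthy ones.

I will therefore add rats for sham surgery on the same schedule. Each isolation day will include sham, intact-side and ligated kidneys, assayed at equal protein concentration. My headline estimate will be ligated minus sham. I will also report intact minus sham and the paired difference between sides, all with confidence intervals.

I need succinate plus rotenone as well as pyruvate plus malate, because normal pyruvate respiration and membrane potential can coexist with a succinate defect. For each endpoint, I will decide beforehand what difference matters, and call the intact side normal only if its interval against sham excludes it.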